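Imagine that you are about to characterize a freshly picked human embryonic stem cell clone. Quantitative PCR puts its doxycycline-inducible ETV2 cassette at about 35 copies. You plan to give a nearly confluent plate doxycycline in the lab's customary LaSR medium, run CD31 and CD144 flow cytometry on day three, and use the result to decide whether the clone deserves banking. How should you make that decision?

A low score from that plate could make you discard a perfectly good clone. You would be scoring the clone and its medium together. High-copy cells that convert to over 95% purity in plain DMEM/F12 can look mediocre in richer media, including LaSR. Remember that LaSR's base, Advanced DMEM/F12, comes with insulin, and that putting insulin into plain medium brings purity down.

So give your clone both conditions. Seed 1–3 million cells per six-well well on Matrigel, in mTeSR with 10 µM Y-27632. Tomorrow, rinse and supply 1 µg/mL doxycycline in either LaSR or plain DMEM/F12 without serum or growth factors. Change the media every day. At 72 hours, use Accutase and count the live cells carrying both markers.

Expect the plain wells to have lost cells, which you can make up through extra wells and later expansion.

Now you can decide. When both conditions disappoint, examine confluence, ETV2 induction and copy number. When plain medium falls short and LaSR beats it, keep LaSR. When plain medium approaches 95%, bank the clone and write that medium into its protocol.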